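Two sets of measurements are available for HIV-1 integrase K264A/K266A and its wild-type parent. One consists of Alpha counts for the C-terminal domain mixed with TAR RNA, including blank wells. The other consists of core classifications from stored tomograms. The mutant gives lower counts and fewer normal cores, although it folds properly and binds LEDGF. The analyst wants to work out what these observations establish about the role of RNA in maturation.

Below saturation, counts approximate background plus a term proportional to bound complex. Retained binding is therefore (mutant − background)/(wild type − background). Call this R for RNA.

The mutated residues also bind INI1/SMARCB1, so morphology may depend on a second fraction, I, which folding and LEDGF tests leave unknown. Isolating RNA requires low R with I near one.

Hence measure I in parallel, using INI1(183–304) at about 100 mM NaCl. Expect both fractions to drop similarly, leaving the cause unassignable. That expectation comes from isolated domains, so verify it by pull-down with full-length integrase.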